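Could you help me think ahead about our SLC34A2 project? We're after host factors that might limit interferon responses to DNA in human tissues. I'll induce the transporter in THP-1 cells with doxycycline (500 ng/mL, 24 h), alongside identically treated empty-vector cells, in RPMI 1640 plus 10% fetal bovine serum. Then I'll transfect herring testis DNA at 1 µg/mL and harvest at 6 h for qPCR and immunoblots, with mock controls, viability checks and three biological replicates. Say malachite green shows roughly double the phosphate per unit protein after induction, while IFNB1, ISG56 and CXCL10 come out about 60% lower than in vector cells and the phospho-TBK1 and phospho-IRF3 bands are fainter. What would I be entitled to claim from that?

My first thought is the medium. RPMI contains roughly 5 to 6 mM phosphate, against about 1 mM in plasma, so could the loading be a culture artifact? For that to hold, SLC34A2 would have to import much less at physiological concentrations. But it is a high-affinity transporter, with a Km of roughly 0.1 mM or below, so it should be close to saturation in both settings. Baseline phosphate and the exact fold change could shift, but I wouldn't expect the extra phosphate to create the effect. A repeat at 1 mM would be a useful extension.

Next I wonder whether phosphate itself is responsible. Doxycycline exposure is matched and viability is checked, but an overexpressed membrane protein that also carries sodium could affect signalling or DNA delivery by other routes. Delivery would need to fall substantially to explain a 60% drop, and I see no particular reason to expect that. Labelled DNA would check uptake, while a transport-dead mutant at similar surface expression would test whether transport is required. These experiments would refine the mechanism without undoing the observation.

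The readouts also fit together. Three lower transcripts alongside weaker TBK1 and IRF3 phosphorylation point to an effect at or upstream of TBK1 activation, provided the total proteins are steady. They don't distinguish among DNA availability, cGAS and STING.

So I think you could claim that inducing SLC34A2 in THP-1 cells roughly doubles measured cellular phosphate and reduces the interferon transcriptional response to transfected DNA by about 60% at 6 hours, with reduced TBK1 and IRF3 activation. That makes it a credible candidate host restraint, with phosphate a plausible but unproven mediator. To claim that it does this in human tissues, you would need loss of function in cells that normally express it, such as alveolar epithelium.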